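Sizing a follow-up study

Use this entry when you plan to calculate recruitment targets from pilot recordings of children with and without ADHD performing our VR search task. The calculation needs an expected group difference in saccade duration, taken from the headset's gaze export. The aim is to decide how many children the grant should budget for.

Saccade durations are computed from gaze streams containing gaps. Adjusting for unequal loss can make a group difference inconclusive, even among accepted recordings mostly missing 1% or less.

1. Compare the groups' loss, because passing exclusion does not ensure balance.
2. If it differs, report fits with and without each child's percent invalid samples, since even loss caused by ADHD could distort durations.
3. Call a difference that fades inseparable from tracking quality, because fading does not prove an artifact.
4. Calculate recruitment from both fits, since their relative accuracy is untested, and budget for the larger number.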